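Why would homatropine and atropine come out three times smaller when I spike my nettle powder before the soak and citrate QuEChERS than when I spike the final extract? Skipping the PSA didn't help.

Most likely they are staying in the water from the soak. Both are strong bases, fully protonated at citrate's pH of about 5 to 5.5, so transfer into acetonitrile can be poor. Your comparison already cancels ion suppression, and skipping PSA points upstream. First check that both spikes give the same nominal final concentration, allowing for aliquots and dilution.

Try omitting the water. Shake 2.5 g dry powder with 20 mL acetonitrile for 30 minutes, add 1.6 g of your citrate salt mix, continue as usual and recheck recovery. Native alkaloids may extract less readily than spikes, so also check contaminated material against the acidic methanol extraction below.

If you need the soak, try 4 g magnesium sulfate and 1 g sodium chloride without citrate, for 10 mL each of water and acetonitrile. Bring the slurry to pH 9 to 10 with ammonia just before partitioning, then promptly acidify the separated extract, because both esters hydrolyse in base.

The other candidates are binding to the powder and hydrolysis during the soak. To separate them, run your current method in duplicate, spiking nettle before soaking, nettle after adding acetonitrile, and water without nettle. Compare each with its own spiked final extract. Low recovery from water implicates partitioning. If only the two nettle sets are low, suspect binding, and halve the sample mass and extract twice. If only the early spike is low, shorten the soak to ten minutes and acidify it.

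Should recovery stay below about 70%, extract with methanol/water/formic acid (60:40:0.4) and clean up by mixed-mode strong cation exchange. Either way, add atropine-d3 at weighing to correct the remaining loss.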